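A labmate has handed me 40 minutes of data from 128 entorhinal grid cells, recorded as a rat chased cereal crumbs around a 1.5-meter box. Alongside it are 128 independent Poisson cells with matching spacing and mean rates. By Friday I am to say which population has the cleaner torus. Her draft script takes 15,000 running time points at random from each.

Matching the draws looks fair, but it favors the simulation. Recorded tori fade under random sampling and emerge in the most active vectors, probably because those mark shared oscillation peaks. Poisson tori behave oppositely, since their activity peaks are noise. I'll keep her draws and give equal standing to each population's 15,000 most active vectors. Both selections also go on a control simulation, modulated by a common rectified cosine sum averaging one, at this rat's spectral peaks. Friday's answer will show all six results, including any flip in ranking.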